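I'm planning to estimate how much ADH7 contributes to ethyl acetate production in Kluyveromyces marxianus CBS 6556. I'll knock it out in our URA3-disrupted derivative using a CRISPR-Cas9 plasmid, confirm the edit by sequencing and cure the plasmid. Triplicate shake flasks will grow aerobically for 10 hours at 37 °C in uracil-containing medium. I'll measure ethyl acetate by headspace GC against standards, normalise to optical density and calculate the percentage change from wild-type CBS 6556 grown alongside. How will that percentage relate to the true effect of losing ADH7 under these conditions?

At first glance, that percentage is the ADH7 effect. But your mutant differs from wild type at both ADH7 and URA3, so this only works if losing URA3 leaves ethyl acetate untouched. Does added uracil ensure that? It restores growth, but uptake and salvage need not reproduce prototrophic metabolism. Ester production depends on growth phase, respiration and acetyl-CoA supply, and dividing by optical density at ten hours won't correct shifts in those. The background could exaggerate or mask a modest ADH7 effect, and triplicates would repeat that bias.

So your percentage measures both changes combined. Grow the URA3-disrupted parent alongside and use it as the reference to isolate ADH7.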